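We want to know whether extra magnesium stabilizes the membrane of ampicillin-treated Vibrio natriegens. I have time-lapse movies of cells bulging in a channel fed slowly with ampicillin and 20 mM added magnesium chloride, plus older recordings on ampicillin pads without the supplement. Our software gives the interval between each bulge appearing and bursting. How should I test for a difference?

Before testing anything, record unsupplemented cells in that channel with identical ampicillin, pump speed and medium switching. Judge magnesium against those. A slow stream can pull bulges free, halting the growth that bursts them, so perfusion alone may look stabilizing beside pads.

Mark every bulge that separates or drifts independently as detached, an outcome competing with rupture on the cell. Give each condition's detached proportion, and present lifetimes both including and excluding them. The evidence is limited and comes from E. coli, so inspect your own movies for separation followed by a flat radius trace.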